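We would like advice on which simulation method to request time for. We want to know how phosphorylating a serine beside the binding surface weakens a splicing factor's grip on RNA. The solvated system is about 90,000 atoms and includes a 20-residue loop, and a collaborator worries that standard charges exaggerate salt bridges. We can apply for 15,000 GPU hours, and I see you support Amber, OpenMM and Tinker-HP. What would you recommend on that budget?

I would request fixed-charge simulations in Amber, starting with ff19SB, OL3, OPC water and phosaa19SB. Sampling the loop will be your main limitation. With hydrogen mass repartitioning and 4 fs steps, your budget buys roughly 100 to 200 µs on recent GPUs, against a few microseconds with polarizable AMOEBA in Tinker-HP.

Spend about 5,000 hours on five 2 µs replicas each of the phosphorylated and unmodified protein, both free and bound, in 150 mM KCl with varied starting loops. The free protein matters because the phosphate may capture arginines that otherwise grip RNA. Use dianionic phosphoserine, with a smaller monoanion check. OPC may itself loosen some protein-RNA interfaces over microseconds, so first compare the unmodified complex against ff14SB/OL3 in SPC/E. Monitor contacts throughout, and switch, using phosaa14SB, if only OPC loses them.

Your collaborator is right about salt bridges, so allow 4,000 hours to repeat the key comparisons with scaled charges or pair-specific corrections for phosphate contacts. A mechanism that survives both treatments is much more credible. Avoid polarizable OPC3-pol water as a shortcut, since it can disorganize the protein, starting at long loops.

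Reserve 4,000 hours for REST2 enhanced sampling in OpenMM if the loop stays trapped. If it samples well and you need an affinity change, use those hours for alchemical phosphorylation in the free and bound states, correcting for the net charge change.

Keep 2,000 hours for the water check and reruns. AMOEBA is worth a targeted follow-up if the two charge treatments disagree. Before applying, benchmark your system for an hour so that the request rests on measured speed.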